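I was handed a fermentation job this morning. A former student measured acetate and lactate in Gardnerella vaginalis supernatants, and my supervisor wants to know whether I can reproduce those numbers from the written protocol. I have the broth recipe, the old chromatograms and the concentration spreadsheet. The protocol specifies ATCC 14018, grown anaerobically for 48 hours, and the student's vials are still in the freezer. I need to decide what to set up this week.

My first thought is whether this strain suits the question. ATCC 14018 is the type strain, but its pyruvate formate-lyase gene ends early at a stop codon, and it gives no detectable formate. If I had to describe the species' metabolism, or feed a formate-consuming anaerobe, that would mislead me. I would take a producer such as UPII 315-A and verify its genes and secretion first.

But I am repeating measurements made on ATCC 14018 itself. It only has to stand for itself, and swapping it would leave me unable to tell a protocol problem from a strain difference. I'll use the student's vials.

I'll streak one to check purity, then grow three cultures for 48 hours in the original broth, with uninoculated tubes beside them. I'll run fresh standards, subtract the blanks, and compare acetate and lactate with the spreadsheet, allowing for the scatter in both sets. I'll record growth too, since it could explain a mismatch. No strain screen is needed, and the report will give the strain number as usual.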